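Paired antibody stains are meant to locate a cleaved protein: one sees every form, the other only the precursor. Vesicles lacking the second stain are called cleaved. Yet they also appear in cells without detectable cleavage, possibly because folding or a partner conceals the precursor's site.

Nickel columns capture proteins by a histidine tag. Some tagged proteins fused to positively charged peptides flow straight through although they are soluble, perhaps because the tag is tucked away. In both cases, a molecule goes unnoticed when its only handle fails.

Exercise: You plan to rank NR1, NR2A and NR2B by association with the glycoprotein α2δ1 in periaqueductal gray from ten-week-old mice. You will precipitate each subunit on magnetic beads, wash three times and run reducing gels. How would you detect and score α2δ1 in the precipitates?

Solution: Each subunit may select a differently modified pool, and any pool with an inaccessible handle will be undercounted. The epitope corresponds to the tag or precursor site, and a blank lane to the empty column or unstained vesicle. A real partner could be dismissed.

Indeed, the antibody to residues 527–576 can show α2δ1 in input and NR2A lanes but miss it with NR1 and NR2B, possibly because glycosylation differs. Denaturing gels don't prevent this. Before ranking anything, blot every eluate in duplicate, with input and control IgG, for the α2 N terminus and for δ1. Accept each partner for which both reproducibly exceed IgG.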